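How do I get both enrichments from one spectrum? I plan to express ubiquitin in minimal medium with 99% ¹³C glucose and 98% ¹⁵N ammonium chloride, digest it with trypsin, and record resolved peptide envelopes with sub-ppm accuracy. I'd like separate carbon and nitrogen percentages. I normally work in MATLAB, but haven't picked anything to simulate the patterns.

Best answer: Your fit will rely on calculated masses far from the conditions that most simulators were written for. Defaults can lose accuracy out there without any warning.

Here, carbon and nitrogen trade off, and are distinguished mainly by a 6.3 mDa difference in their isotope shifts. Inaccurate predictions would force you to loosen the matching, letting wrong pairs fit well.

So avoid simply editing the abundances in isotopicdist. Limited evidence puts its error near full labeling above 5 ppm for peptides, much worse than your instrument's, probably owing to internal settings meant for natural abundance.

Use emass or another direct centroid calculator, and check its fully labeled mass by hand. Choose large, intense peptides, scale both patterns to 100, and match within 1 ppm, counting unmatched simulated peaks as zero observed intensity. Search both enrichments down to 0.1-point steps for the lowest root-mean-square error.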